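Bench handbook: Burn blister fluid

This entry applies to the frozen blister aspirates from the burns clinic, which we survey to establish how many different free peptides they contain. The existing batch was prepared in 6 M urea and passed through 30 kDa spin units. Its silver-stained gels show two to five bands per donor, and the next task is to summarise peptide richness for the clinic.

1. Hold the summary. Urea-only preparations miss many peptides, on gels and in mass spectrometry alike.
2. Divide one unfiltered aspirate three ways, so donor differences cannot confuse the comparison.
3. Bring all portions to 6 M urea, giving one 0.05% RapiGest and another 0.1% trifluoroacetic acid. Wait 30 minutes, then filter. Additives must go in first to improve what passes through.
4. Stain the filtrates side by side. Extra bands reveal inadequate extraction.
5. Reprocess the batch in the buffer yielding most unique peptides, since protein totals can conceal improvements.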